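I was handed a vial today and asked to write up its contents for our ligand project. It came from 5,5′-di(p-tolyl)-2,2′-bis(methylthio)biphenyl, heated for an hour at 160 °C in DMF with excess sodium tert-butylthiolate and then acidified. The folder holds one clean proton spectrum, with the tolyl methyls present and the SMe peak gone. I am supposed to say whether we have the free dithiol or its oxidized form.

Before choosing an oxidation state, I need to know that both sulfurs survived. This treatment can remove one and give mainly the dibenzothiophene, whose coupling pattern would look the same. That is my first candidate, although precedent is slim enough that I must measure it. I will request a soft-ionization accurate mass and compare losses from the precursor: 28.031 means dithiol, 30.047 disulfide and 62.019 dibenzothiophene. Possible fragmentation would call for sulfur analysis. Meanwhile, I will look for a narrowly split bay proton far downfield, an early hint of closure.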